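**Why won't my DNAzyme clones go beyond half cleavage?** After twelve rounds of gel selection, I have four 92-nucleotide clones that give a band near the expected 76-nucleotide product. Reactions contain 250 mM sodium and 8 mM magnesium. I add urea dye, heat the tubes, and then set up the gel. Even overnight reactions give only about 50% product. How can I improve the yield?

Most people would add magnesium, but first establish that anything is being cut. While your salty samples cool, intact guanine-rich DNA can refold within minutes, then run like product despite the urea.

Repeat the assay, quenching with 16 mM EDTA. Ethanol-precipitate, wash with 70% ethanol, and take up the pellet in 7 M urea plus EDTA, adding no salt. Have the gel waiting, heat at 90 °C for five minutes, and load directly. Look for both fragments. If only full-length DNA remains, you selected folding and should restart from an early round using this workup.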